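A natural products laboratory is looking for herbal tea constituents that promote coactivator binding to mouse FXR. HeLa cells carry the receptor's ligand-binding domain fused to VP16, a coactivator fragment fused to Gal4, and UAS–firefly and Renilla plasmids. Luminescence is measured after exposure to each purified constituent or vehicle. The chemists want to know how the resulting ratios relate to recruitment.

Pilot the screen with cotransfected, unfused RXRα before accepting any negatives. The reason follows from how the light is produced.

Write the firefly/Renilla ratio as S = B + kC, where B is background, k is a scale factor and C is the amount of VP16–FXR bound to the coactivator. Then:

Fold change = (B + kC with ligand) / (B + kC with vehicle).

Gal4 places the coactivator on DNA, but C depends on coupled ligand binding, coactivator binding and dimerization with RXR. If scarce RXR keeps kC far below B, fold change approaches 1 even when ligand fills the receptor. This unproven model would explain why HeLa cells without added RXR can miss PGC-1α recruitment by potent agonists and SRC1 recruitment by weaker ones.

It predicts no fixed gain, so test your mouse construct directly. Compare zero RXR with doses around 5 ng per well in 96-well plates, balancing DNA. Give each coactivator vehicle, a strong agonist and a weak agonist, normalizing within each mix. Screen at the lowest dependable dose, and check hits using empty VP16 with RXR retained.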